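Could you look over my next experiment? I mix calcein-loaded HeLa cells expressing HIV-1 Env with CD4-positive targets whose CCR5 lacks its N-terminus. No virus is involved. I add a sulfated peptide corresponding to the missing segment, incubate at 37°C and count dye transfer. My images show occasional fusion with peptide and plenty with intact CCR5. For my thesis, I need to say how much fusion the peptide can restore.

Going straight to 37°C can underestimate rescue severalfold. Truncated CCR5 appears to take hours to engage, and to do so only once peptide is bound, while Env probably inactivates in the meantime. Give assembly a head start.

1. Find the warmest temperature that prevents fusion for each receptor, including peptide with the truncated one. Expect about 27°C for truncated CCR5, which engages poorly at the 18°C suited to intact CCR5.
2. Add 200 μM peptide as you mix the cells. Late addition forfeits the benefit.
3. Hold each receptor at its own temperature for two hours, then give two hours at 37°C without removing peptide.
4. Image and calculate F = fused cells / (fused cells + unfused targets touching an effector). Percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).

Controls given saturating gp41 inhibitor just before warming should show essentially no dye transfer. Match coreceptor density, and lengthen the hold until rescue plateaus. The timing evidence is thin, so keep direct-coculture and late-peptide wells for comparison. Report the result as capacity under favorable conditions.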